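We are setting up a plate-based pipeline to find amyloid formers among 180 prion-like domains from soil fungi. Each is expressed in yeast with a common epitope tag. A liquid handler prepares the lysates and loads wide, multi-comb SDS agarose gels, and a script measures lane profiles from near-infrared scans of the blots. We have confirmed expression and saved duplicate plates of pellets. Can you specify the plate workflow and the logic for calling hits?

A lane profile records whatever survives the sample buffer and travels into the agarose. Soluble proteins and liquid condensates end up in the monomer peak, while mobile amyloid polymers spread out above it. Heating removes that spread for familiar prions. With unfamiliar domains it may leave some behind, or produce a smear from material that previously could not enter. A script that subtracts boiled from unheated signal would therefore rank your toughest amyloids last.

Build the pipeline around this rule: **hit = unheated smear OR boiled smear.** Apply both treatments to the entire library, since an unheated prescreen would already lose candidates.

1. Centrifuge lysates at only 1,600 g for 10 minutes.
2. Mix the supernatants with Tris-acetate-EDTA and glycerol buffer, giving 1% SDS and 50 mM DTT.
3. Dispense two daughter plates. For about 7 minutes, keep one at ambient temperature and the other, tightly sealed, in boiling water.
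4. Interleave them on 1.8% agarose containing 0.1% SDS so that partners are adjacent. Put soluble and heat-sensitive amyloid standards on every gel, and include the wells when blotting.
5. Repeat any batch whose heated amyloid standard fails to collapse.
6. Have the script look for smears between the well and the monomer peak, using the soluble standard as background.
7. Label hits that smear only unheated as conventional. Label all that smear after boiling as heat-resistant, whatever the partner lane shows.
8. Report monomer-only pairs as undetected in this strain at this expression level. Flag pairs without migrating protein for expression, clearing and transfer checks.

The heat-resistant categories rest on scant, qualitative evidence, so inspect those images yourself. Detergent resistance also falls short of structural proof. Retest hits in cells for both thioflavin T staining and survival through 10 minutes of 10% 1,6-hexanediol with a permeabilizing agent, because gel-like condensates can pass the hexanediol test alone.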